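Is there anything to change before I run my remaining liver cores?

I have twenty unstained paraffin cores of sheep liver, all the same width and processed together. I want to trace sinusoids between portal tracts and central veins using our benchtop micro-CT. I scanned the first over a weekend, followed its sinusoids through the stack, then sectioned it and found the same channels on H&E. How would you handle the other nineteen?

Best answer: Scan them the same way. Liver can show too little contrast against wax on laboratory instruments, even with narrow cores, long exposures, drift correction and phase retrieval. That is when freeze-drying fixed tissue helps, with histology still possible afterwards, at the price of losing up to roughly 70% of its volume.

Your first core already shows the channels you need, and H&E confirms them, so you have no reason to accept that shrinkage. Other labs have mixed success, so keep your settings and spot-check later cores against their own sections.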